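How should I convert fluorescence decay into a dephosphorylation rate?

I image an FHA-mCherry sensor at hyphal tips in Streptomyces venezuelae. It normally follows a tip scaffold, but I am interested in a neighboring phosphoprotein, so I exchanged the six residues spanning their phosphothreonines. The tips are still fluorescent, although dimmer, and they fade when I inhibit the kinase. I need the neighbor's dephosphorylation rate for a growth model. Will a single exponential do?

Best answer: Tip fluorescence arises from sensor bound to every available phosphosite there, weighted by the amount of each site and its affinity in the whole protein. Your exchange altered a few residues. It may have left intact both a second binding surface on the scaffold and the scaffold's advantage in abundance or exposure. Dimmer tips are just what you could see if the scaffold still recruits and the neighbor does not. Settle that before fitting.

1. In the exchanged strain, replace each protein's phosphorylated threonine with alanine separately. This is the decisive test. If only the scaffold mutation removes the signal, you cannot assign the decay to the neighbor. Check tip morphology in your imaging medium too.

2. Confirm that both chimeras are phosphorylated, since an unmodified site tells you nothing about binding preference.

3. Model the domain with each full phosphoprotein, for instance in AlphaFold3. Both may dock confidently, so inspect interfaces and predicted aligned errors for scaffold-specific contacts, including ones outside the usual FHA binding loops.

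4. Alter a candidate contact on the scaffold, on the sensor, and on both. A non-recruiting FHA homolog can supply loop residues. Weakening from either side supports the contact, provided phosphorylation and sensor abundance are unchanged and bright aggregates are not draining the sensor pool.

5. Image several FHA domains with different peptide preferences. If they all follow the scaffold, suspect that it supplies most of the accessible phosphothreonine.

6. In a strain lacking the scaffold site, try other domains or move the secondary surface along with the motif. Require dependence on the kinase and the neighbor's threonine. Retest with the scaffold site restored if your model needs it.

Evidence for these explanations is limited, and neither retargeting route is established. If no signal qualifies, measure the native site's decay by targeted mass spectrometry. Even a validated sensor gives only an apparent rate, because binding can shield the phosphate.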